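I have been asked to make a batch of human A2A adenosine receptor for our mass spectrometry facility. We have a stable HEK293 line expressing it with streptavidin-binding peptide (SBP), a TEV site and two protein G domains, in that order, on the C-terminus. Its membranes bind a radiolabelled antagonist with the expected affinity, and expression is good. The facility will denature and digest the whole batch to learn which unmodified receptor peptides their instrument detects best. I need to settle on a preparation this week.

My first question is whether anything in this job depends on the receptor signalling. A cassette of this kind on the A2A tail can weaken agonist potency for cAMP roughly twentyfold, probably by hindering Gs coupling, while leaving antagonist affinity intact. If I were relating partners or modifications to an agonist response, our binding data would not reassure me. I would move the cassette to the N-terminus and compare full cAMP curves with those of untagged receptor.

But this batch is only a source of unmodified peptides. Their identities follow from the receptor's sequence and the protease, however well it coupled in the cell. Good expression is what I need, and I already have it, so I will use the existing line.

1. I will grow the line alongside untransfected HEK293 cells, prepare membranes from both in the cold and measure total protein.
2. I will solubilise in 0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 5:1. That means 5 mg of detergent and 1 mg of protein per millilitre.
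3. After spinning out insoluble material, I will dilute to 0.1–0.2% detergent.
4. I will bind the extract to IgG beads, wash, and release the receptor with TEV protease, keeping detergent in all buffers. SBP lies between the receptor and the cleavage site, so it stays attached.
5. I will capture the released material on streptavidin, wash again and elute with biotin.
6. I will check a little of each eluate on a gel and hand over both, so that the facility can recognise background proteins.

Some of the product will probably be immature receptor from the endoplasmic reticulum. It has the same polypeptide chain, so it is useful here too. I will send the construct map with the samples so that tag and junction peptides can be left off their list.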